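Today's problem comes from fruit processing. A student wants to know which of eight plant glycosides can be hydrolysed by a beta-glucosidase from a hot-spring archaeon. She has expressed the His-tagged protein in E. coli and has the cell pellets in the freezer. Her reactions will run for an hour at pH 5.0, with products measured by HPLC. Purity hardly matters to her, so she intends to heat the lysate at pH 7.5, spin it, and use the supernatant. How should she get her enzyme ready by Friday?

I would have her skip the heating. Staying dissolved in hot, neutral buffer tells you little about staying dissolved in acid. A heat-enriched preparation can largely precipitate when the pH drops, and then perfectly good substrates look inactive. Perhaps heat subtly damages the enzyme, or perhaps leftover host material drags it down. The cause is unproven, and the evidence is thin, resting on a single reductase. But affinity purification is quick, so that is where I would start.

She should lyse with lysozyme, clarify, bind the protein to a little cobalt or nickel resin, and wash at neutral pH. She then elutes in a small volume at pH 7.4, since acidic elution can cost recovery. About 240 mM imidazole will do, provided she desalts or tests it for interference. The enzyme meets acid only when she assembles the reactions, and she measures the final pH.

First, though, she holds one aliquot for an hour at assay pH, concentration and temperature. She spins it, compares supernatant and pellet by SDS-PAGE, and confirms turnover of a known substrate. If she wants to use heating, it must pass that same test.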